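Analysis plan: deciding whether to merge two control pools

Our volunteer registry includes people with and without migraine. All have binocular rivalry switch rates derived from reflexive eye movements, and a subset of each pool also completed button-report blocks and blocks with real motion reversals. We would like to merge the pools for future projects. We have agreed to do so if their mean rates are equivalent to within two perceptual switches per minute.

The margin refers to real switches, so equivalence will be tested on corrected rates. Eye-derived rates tend to be pulled upward at the slow end and downward at the fast end, even when they correlate well with reports. Two distinct pools could therefore pass as equivalent.

In the subset, we will fit measured rate = h × reference rate + f, interpreting h as the share of switches found and f as spurious events per minute. The real reversals will show whether button noise has flattened the slope. This also tests whether our detector compresses rates at all, since existing evidence is sparse.

If coefficients, blinks and tracking loss are similar across pools, we will divide the observed difference by h. For illustration, with h = 0.6, an apparently acceptable gap of 1.5 would really be 2.5. If errors differ, we will apply (measured rate − f)/h separately to each pool.

We will resample volunteers through both fitting and comparison, and merge only if the corrected 90% interval lies entirely between −2 and +2. The raw interval will be reported alongside it.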